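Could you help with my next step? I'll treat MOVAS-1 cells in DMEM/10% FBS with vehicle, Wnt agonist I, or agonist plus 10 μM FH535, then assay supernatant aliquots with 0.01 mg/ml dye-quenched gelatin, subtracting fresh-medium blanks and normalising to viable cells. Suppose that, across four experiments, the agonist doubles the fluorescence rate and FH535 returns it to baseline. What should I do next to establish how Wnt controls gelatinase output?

If this work ended in a wrong mechanism, the fault would probably lie between the cells and the fluorescence, where fresh-medium blanks and viability counts reveal little.

One candidate is FH535 carried into the assay and inhibiting the gelatinases directly. It would need to remove about half the activity at 10 μM or less, after dilution and binding to serum albumin. Although it is a sulfonamide, it lacks the hydroxamate, carboxylate or thiol that typically gives MMP inhibitors their potency. Direct inhibition is therefore unlikely, and it could not explain the agonist's effect. Spiking FH535 into harvested agonist supernatant would settle the point cheaply.

A likelier mistake would be to assume that more activity means more synthesis. MMP-2 and MMP-9 are secreted as latent enzymes, and both cellular TIMPs and serum α2-macroglobulin restrain them. The assay reads the small uninhibited fraction, so increased activation or reduced TIMP could also double the rate. This leaves the increase in net activity intact, but determines what to measure next.

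The result supports Wnt-dependent gelatinase activity, and the next step is to repeat the three treatments with Mmp2, Mmp9, Timp1 and Timp2 qPCR alongside gelatin zymography. Collect the medium serum-free, because FBS contributes its own gelatinase bands. Increased transcript and proenzyme, reversed by FH535, would indicate the expected transcriptional control, whereas a shift towards active bands or lower TIMP would indicate regulation of activity. Then confirm dependence by β-catenin knockdown, with Axin2 as a pathway marker, and test the responding gene for TCF/β-catenin binding by ChIP.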